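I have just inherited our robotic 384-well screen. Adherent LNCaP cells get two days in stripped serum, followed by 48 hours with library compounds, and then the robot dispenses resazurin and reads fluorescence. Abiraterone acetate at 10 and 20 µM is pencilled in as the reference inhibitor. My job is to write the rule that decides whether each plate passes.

I cannot require those reference wells to dim, or I could reject good plates. In androgen-deprived monolayers, this drug can boost dye reduction per cell, so I expect brighter wells than vehicle, with DNA and ATP flat or slightly down. My cell-free wells would miss that.

I will pilot docetaxel as the reference and count nuclei for abiraterone acetate and any enzalutamide wells. Since the evidence covers few lines, I will also check blank-corrected fluorescence per nucleus against vehicle. A repeatable ratio above one means the dye is overstating cell number.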